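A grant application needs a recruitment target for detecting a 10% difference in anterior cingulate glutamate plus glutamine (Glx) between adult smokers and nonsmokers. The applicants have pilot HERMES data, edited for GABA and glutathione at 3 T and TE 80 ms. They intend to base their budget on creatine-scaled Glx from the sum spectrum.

Each estimate combines biology and measurement error. If these are independent, the coefficient of variation (SD/mean) obeys CV² ≈ CV²(biology) + CV²(error).

Sum and GABA difference spectra share all transients and participants, so the sum's typically larger CV suggests extra error, sometimes linked to linewidth.

For 80% power at two-sided α = 0.05, each group needs about 16 × (CV/10%)² people. Round CVs of 22% (sum), 14% (difference) and 7% (short-TE PRESS) give 78, 32 and 8.

Rescaling multiplies SD and mean equally, preserving both CV and either HERMES estimate's poor rank agreement with PRESS. Therefore, budget for PRESS. Labs' results vary, so check your pilot CVs.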